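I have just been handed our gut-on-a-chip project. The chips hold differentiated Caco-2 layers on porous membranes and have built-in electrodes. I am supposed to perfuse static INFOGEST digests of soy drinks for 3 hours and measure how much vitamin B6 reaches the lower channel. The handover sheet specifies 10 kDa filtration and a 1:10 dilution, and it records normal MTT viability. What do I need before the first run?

I need evidence that the layer stays sealed, which MTT cannot give me. Digest filtered at 10 kDa can collapse resistance at 1:10, and I would mistake leaked vitamin for absorption. I will use 3 kDa, which is usually tolerated at 1:10, and try 1:5 only after testing each drink.

Reports from other labs conflict, so I will verify this on our chips. I will divide each chip's after/before resistance ratio by that of medium-only chips and multiply by 100. If that or viability falls below 80% of control, I will dilute further.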